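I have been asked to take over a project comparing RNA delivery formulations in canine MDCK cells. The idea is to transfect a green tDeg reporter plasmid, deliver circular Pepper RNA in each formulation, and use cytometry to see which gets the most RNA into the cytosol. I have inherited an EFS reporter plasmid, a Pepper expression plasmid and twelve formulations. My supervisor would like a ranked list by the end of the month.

What I need first is a dark cell for the delivered RNA to light up. That depends on reporter being degraded quickly enough, so the inherited promoter matters. If free protein piles up, every formulation will look much like the blank, and I could wrongly blame delivery.

I cannot assume EFS is mild enough. In transiently transfected HEK293T cells it tends to give glowing blanks and about twofold activation, apparently because synthesis outruns disposal. UbC should give about tenfold there. Going lower is not automatically better, since miniCMV gives about sixfold. Those expectations have little evidence behind them, and I know of none for MDCK.

So I will clone UbC and miniCMV versions first. I will test all three with and without the Pepper plasmid, holding aptamer expression comparable and reading at the screen's time point. My score will be mean fluorescence with Pepper over mean fluorescence without, and I will record that autofluorescence was left in. I want the top score with a nearly dark blank and a clear signal. An untagged control under that promoter should be roughly ten times brighter than the blank. Then I can rank formulations.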